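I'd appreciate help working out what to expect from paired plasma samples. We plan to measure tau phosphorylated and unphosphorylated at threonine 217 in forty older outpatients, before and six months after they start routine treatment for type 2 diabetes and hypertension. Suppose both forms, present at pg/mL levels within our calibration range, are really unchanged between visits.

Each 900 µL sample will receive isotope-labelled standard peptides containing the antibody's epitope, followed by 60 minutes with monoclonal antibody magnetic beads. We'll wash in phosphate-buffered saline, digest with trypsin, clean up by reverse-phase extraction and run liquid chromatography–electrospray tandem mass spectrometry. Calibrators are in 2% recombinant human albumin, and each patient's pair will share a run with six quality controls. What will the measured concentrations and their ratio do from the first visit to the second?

The main difference between visits is the new medication, so it is worth asking whether drugs or altered metabolites could shift the readout. They would have to disturb capture, suppress ionisation or mimic a tau peptide.

Routine diabetes and blood pressure drugs have no reason to compete for a tau antibody's epitope, and your labelled standards carry that epitope through the same capture. Bead washing and reverse-phase clean-up remove nearly all small molecules. Any remaining suppression affects each peptide and its co-eluting labelled standard alike, so it cancels. A false signal would need to survive those steps and match the retention time, precursor mass and fragment masses, which is very unlikely.

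Any offset between albumin calibrators and plasma should be shared by both visits, and running each pair together removes between-run drift.

Expect both concentrations and the phosphorylated-to-unphosphorylated ratio to stay the same. Individual pairs will scatter up or down by about the imprecision your quality controls show, with a mean change near zero across the forty patients.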